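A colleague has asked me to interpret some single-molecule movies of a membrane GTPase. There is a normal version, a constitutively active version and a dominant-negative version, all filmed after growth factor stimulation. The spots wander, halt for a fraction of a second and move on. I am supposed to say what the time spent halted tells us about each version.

These halts arise when the protein binds something slow, whether upstream or downstream, so I can't read them as activity. With KRAS after EGF, the activator SOS1 is trapped roughly twice as much as the effector BRAF. That is probably why inactive S17N, which holds SOS1, can surpass oncogenic and wild-type KRAS.

I'll list each version's partners, track them under the same stimulus, and weight each free or bound state's trapped fraction by its occupancy. Reports are inconsistent across labs, so I'll also measure GTP loading and see whether depleting the activator reduces halting.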